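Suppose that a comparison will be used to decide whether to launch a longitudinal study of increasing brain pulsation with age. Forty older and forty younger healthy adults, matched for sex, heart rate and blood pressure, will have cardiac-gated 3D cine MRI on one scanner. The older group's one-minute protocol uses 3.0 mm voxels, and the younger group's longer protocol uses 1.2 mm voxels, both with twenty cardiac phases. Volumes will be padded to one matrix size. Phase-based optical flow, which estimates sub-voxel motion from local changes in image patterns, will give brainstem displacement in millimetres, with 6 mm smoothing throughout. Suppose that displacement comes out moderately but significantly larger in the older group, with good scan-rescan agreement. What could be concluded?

Every older participant is imaged at 3.0 mm and every younger one at 1.2 mm, so any effect of protocol will look exactly like an effect of age. Matching deals reasonably with sex, heart rate and blood pressure, and one scanner with twenty phases removes obvious hardware and phase-count differences. What matters is whether voxel size can shift the estimate by a moderate amount.

Brainstem pulsation is of the order of 0.1 to 0.2 mm. A 0.15 mm movement is a twentieth of the larger voxel and an eighth of the smaller one. Phase-based flow essentially divides a local phase change by a spatial frequency, so ideal rigid motion would give the same answer in millimetres at either resolution. Real images are less obliging. The larger voxels hold about sixteen times the volume, mixing the brainstem edge with cerebrospinal fluid whose pulsating signal can be read as movement. Filters defined in voxels also respond to different anatomical scales. That could inflate the estimate, while blurring could reduce it, so I cannot assume the bias works against the finding.

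Could the processing equalise things? Padding changes the matrix but restores no missing detail. The common 6 mm smoothing makes the maps look similarly smooth, but averaging biased estimates preserves their bias, and it does not ensure that the algorithm tracked the same features.

Nor does good scan-rescan agreement help, because a systematic error repeats faithfully. With forty people per group, a consistent protocol offset could easily reach significance.

The only safe conclusion is that measured displacement differs between two groups scanned differently. I am confident that this design cannot separate ageing from resolution, although a real age effect remains possible. Before committing to a longitudinal study, I would rescan the younger group with the same one-minute, 3.0 mm protocol. That gives a like-for-like age comparison and shows, within individuals, how much the protocol alone changes the answer.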